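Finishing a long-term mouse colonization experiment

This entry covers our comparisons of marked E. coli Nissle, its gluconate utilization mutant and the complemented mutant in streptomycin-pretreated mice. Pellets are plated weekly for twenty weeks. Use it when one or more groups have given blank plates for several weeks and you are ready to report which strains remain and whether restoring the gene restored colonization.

1. Keep every mouse until the endpoint, because strains missing from feces for two or three months can persist internally, sometimes at 10 to 100 times the fecal detection limit.
2. Collect final pellets, then separate proximal small intestinal, ileal, cecal and colonic contents, because defects can be regional.
3. Weigh, homogenize, dilute and plate selectively to compare CFU/g within segments.
4. Verify colonies from fecal-negative mice, because evidence for hidden carriage is limited.
5. Score internal rescue separately, because a complement that stops shedding detectably can still match the wild type inside.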